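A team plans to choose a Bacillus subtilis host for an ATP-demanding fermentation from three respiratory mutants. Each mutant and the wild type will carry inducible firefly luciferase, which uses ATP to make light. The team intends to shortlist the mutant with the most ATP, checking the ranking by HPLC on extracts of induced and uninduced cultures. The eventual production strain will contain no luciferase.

**Could this plan select the wrong host?**

Conceivably, since a heme-consuming sensor can invert a mutant's difference from wild type, and luciferase also consumes its target. The heme reversal may stem from unequal effects of consumption or from the cost of making sensor proteins.

**Why are the checks insufficient?**

Leaky promoters make enzyme without inducer, so every extract comes from sensor-bearing cells.

**What should decide the shortlist?**

Grow all four strains with empty vector under matched conditions, and measure ATP per biomass by HPLC. Shortlist the mutant with the highest ratio to wild type there.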